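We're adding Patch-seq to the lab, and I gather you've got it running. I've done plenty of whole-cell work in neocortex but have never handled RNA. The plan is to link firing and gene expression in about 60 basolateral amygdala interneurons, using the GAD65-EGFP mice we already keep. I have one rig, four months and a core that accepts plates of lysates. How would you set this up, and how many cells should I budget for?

I'd budget for 150 to 180 collected cells, plus 20 for a pilot. Although GAD65-EGFP is interneuron selective in cortex, roughly a third of its green cells in the basolateral amygdala may be principal neurons. You therefore need about 90 usable cells, and I'd assume 50 to 60% pass both recording and sequencing checks. At four to six daily, that's about 35 recording days. Spend month one piloting, two months collecting and the last sequencing. The principal neuron share is uncertain, so stain a few mice for CaMKII during the pilot and adjust.

- Agree on plates, lysis buffer and turnaround with the core first. SMART-Seq at about a million reads per cell is suitable.
- Use gloves, filter tips and RNase-free reagents, and clean the holder and wire. Add RNase inhibitor to the internal daily at about 0.5 U/µl, then check osmolarity.
- Fill 3 to 5 MΩ pipettes with about 1 µl, and finish recording within ten minutes.
- Aspirate gently, then withdraw slowly with the nucleus attached, since capturing it greatly improves yield. Expel into lysis buffer, freeze on dry ice and store at -80 °C. Strip tubes let you freeze cells promptly, if the core can plate them.
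- Include internal-only blanks, mock harvests from neuropil and a 10 pg RNA positive control. Check pilot cDNA traces before scaling up, and screen reads for glial and neuropil contamination.
- Classify cells by Slc17a7 versus Gad1, Gad2 and Slc32a1, since size and firing can mislead. Report excitatory and unresolved cells separately, without assuming they're carryover.

Sixty cells is too few for reliable cluster discovery, so map them onto a published amygdala reference. Use at least eight mice, mixed across plates, and check your line's coverage, since GAD65-EGFP largely misses PV and somatostatin cells. Skip morphology unless it's essential.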